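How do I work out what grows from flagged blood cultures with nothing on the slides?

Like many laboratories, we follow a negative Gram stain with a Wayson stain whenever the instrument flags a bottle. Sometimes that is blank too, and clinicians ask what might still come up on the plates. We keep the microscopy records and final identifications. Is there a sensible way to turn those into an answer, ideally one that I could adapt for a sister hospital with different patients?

Best answer: Estimate how often each organism group is missed at each staining step, and until you have done so, treat yeasts as the likeliest growth. Most of these bottles grow nothing, but expect roughly half of the isolates you do get to be yeasts, mainly Candida albicans.

Your everyday ranking misleads because differences in visibility outweigh differences in frequency. Coagulase-negative staphylococci hardly ever escape both slides. Wayson recovers most overlooked Gram-negatives and about half of overlooked Gram-positive cocci, but only a small minority of overlooked yeasts.

1. Take at least a year of flagged cultures, remove quality control samples, and link the first Gram reading, Wayson reading and identification. Use bench records, because the issued Gram result may have been revised after a positive Wayson.
2. For each group, count isolates visible on the first Gram (G), visible only after Wayson (W) and missed twice (M). List C. albicans apart from other yeasts.
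3. Calculate the rescue rate, W/(W+M), the double-miss rate, M/(G+W+M), and the group's fraction of all M. That last number answers your clinicians. Working by group matters most, since pooled sensitivity can look almost perfect while yeasts keep getting through.
4. For the sister hospital, multiply each group's prevalence there by its double-miss rate, then divide each product by the sum of the products. This assumes comparable bottles and staining.
5. Confirm that rescued, missed and no-growth cultures together equal all eligible cultures with a negative first smear. Add more years if confidence intervals leave the order uncertain.

Meanwhile, remind colleagues that candidemia remains possible after two negative smears, and have them watch subcultures for yeasts. If yeasts lead your misses, consider evaluating acridine orange, which requires a fluorescence microscope.

The starting estimate has a thin evidence base and may not suit children, other bottles or other stains. Some of Wayson's benefit may also come simply from looking again.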